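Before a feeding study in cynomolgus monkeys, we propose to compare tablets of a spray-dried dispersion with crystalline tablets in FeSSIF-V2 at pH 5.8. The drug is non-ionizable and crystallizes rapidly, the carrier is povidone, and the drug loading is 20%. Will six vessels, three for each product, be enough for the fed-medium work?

Review: The vessel count assumes that one condition represents both products fairly. That fails when only one candidate is sensitive to it, as when a silicone-containing oil seals lipid membranes but leaves lipid-polymer blends leaky. Dispersions in the enteric polymer HPMCAS-HF can release well at pH 5.8, yet stall and crystallize at the 5.0–5.5 also found in fed monkeys, which warns of reduced, delayed exposure.

That trap requires a carrier whose dissolution depends on acidity. Povidone is neutral and dissolves throughout this range, and your drug has no charge to gain or lose. Six vessels will do. Keep pH 5.8, load at least twice crystalline solubility, and run the triplicates as proposed.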